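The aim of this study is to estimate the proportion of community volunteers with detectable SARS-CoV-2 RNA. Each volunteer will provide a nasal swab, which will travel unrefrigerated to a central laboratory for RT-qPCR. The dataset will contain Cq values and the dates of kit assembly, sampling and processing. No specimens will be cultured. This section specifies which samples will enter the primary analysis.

Collect all primary samples into tubes already containing 0.4 mg/mL proteinase K in 1 mL of nuclease-free water. Enzyme added only after delivery would leave RNA exposed to nasal RNases, potentially turning weak positives negative, and would require uncapping before heat inactivation. Because the diluted enzyme remains active at room temperature, we will accept tubes used within two weeks of assembly and processed within three days of sampling. Overdue or overheated samples will be reported separately. These limits are provisional, so paired patient swabs must confirm performance before we estimate prevalence.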